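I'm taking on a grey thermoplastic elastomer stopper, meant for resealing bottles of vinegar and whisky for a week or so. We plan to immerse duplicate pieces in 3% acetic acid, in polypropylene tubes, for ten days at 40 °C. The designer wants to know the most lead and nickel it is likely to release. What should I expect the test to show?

I'm being asked for a maximum over several uses from a measurement that imitates just one. Different solvents mobilise different chemical forms of a substance, so the one with the fiercest reputation may not extract the most from a given material.

The acid should tell me about vinegar. For whisky it could read far too low, and the designer would take a tiny number as a generous safety margin.

I can't predict this formulation's figures, but an elastomer that easily passes in acid can fail in 50% ethanol. Lead can rise more than a hundredfold, and nickel can go from unquantifiable to substantial. Other formulations release more lead into acid.

I'll therefore run separate duplicates and blanks in both liquids, at 2 mL per cm² and 40 °C. Both get all ten days, because lead in ethanol can be invisible after one. The designer will get the higher result for each metal, set beside its limit.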